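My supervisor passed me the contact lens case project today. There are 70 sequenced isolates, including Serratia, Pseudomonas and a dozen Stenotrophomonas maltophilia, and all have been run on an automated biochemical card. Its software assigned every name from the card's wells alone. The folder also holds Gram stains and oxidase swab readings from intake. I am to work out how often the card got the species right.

Seeing S. maltophilia makes me check where the oxidase readings went. When software requires that entry, a product-dependent positive can produce the wrong non-fermenter, and I would want a second brand verified on several known isolates. But these names came entirely from the wells, so the swabs cannot have affected them. I'll score the card normally, dividing first-run species matches by 70 and counting unidentified isolates as failures. I'll add a confidence interval and counts by species, then check purity and labeling for any mismatches. No extra oxidase testing is needed.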